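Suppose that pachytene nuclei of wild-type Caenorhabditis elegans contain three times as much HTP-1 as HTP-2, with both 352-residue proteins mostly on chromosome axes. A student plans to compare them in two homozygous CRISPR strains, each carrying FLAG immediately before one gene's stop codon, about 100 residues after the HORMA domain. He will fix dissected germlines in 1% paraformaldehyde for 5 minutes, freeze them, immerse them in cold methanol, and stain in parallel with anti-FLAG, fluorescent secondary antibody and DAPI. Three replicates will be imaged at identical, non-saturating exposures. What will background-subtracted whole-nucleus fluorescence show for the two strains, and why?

The tag is the first thing I would consider, since these proteins load onto axes through their HORMA domains, and impaired loading could alter their abundance. FLAG is only eight residues long, however, and sits at the end of a tail about 100 residues beyond that domain. Each gene also keeps its own promoter and 3′ untranslated region. To erase the difference, the tag would have to remove about two thirds of HTP-1 while sparing its close paralogue, which is unlikely. Normal axis staining, six DAPI bodies at diakinesis and normal embryo viability would readily confirm that HTP-1 still works.

Formaldehyde can modify the lysines in FLAG or hinder antibody access by crosslinking. But 1% for five minutes is mild, and the same epitope occupies the same position on two very similar proteins in the same structure. Any loss should be a similar fraction in both strains, lowering brightness without much changing the ratio.

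Light fixation followed by freezing and methanol could also let some soluble protein escape. That would matter if one paralogue were largely nucleoplasmic and the other bound to chromosomes. Here both are mostly on axes, which this treatment preserves well, so only a minor pool is at risk.

You should see axis staining in both strains, with background-subtracted whole-nucleus fluorescence about three times as high for HTP-1::FLAG as for HTP-2::FLAG. Homozygous tagging gives each molecule of the relevant protein one identical epitope, and both are detected with the same antibodies, so affinity and secondary amplification are common factors. With parallel staining and unsaturated images, intensity summed through whole nuclei at matched pachytene stages should track the amount of protein.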